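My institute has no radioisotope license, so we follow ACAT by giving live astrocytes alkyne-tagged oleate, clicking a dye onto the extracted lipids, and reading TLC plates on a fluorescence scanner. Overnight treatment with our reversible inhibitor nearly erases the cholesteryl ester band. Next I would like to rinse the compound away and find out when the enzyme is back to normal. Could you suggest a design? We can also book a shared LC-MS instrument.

Move the recovery measurement into lysates. During treatment, cholesterol builds up in the membranes around ACAT. Once you rinse, that backlog can make the band brighter than vehicle while some enzyme is still inhibited. This happens whichever tag the oleate carries, and loading controls cannot remove it.

Collect treated and vehicle wells before rinsing and at intervals over two hours. Add later harvests if your compound is hydrophobic and binds tightly, since such inhibitors can persist for eight hours or more.

Solubilize the cells in Tris-EDTA containing 2.5% CHAPS, 1 M KCl and protease inhibitors. Swamp the cholesterol differences by transferring 10 µL into 100 µL mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Chill for five minutes, then incubate with 10 nmol stable-isotope-labeled oleoyl-CoA on albumin for ten minutes at 37°C. Quantify labeled cholesteryl oleate by LC-MS, subtract blanks, and plot product per milligram relative to matched vehicle.

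First check linearity and run a dose series without rinsing. Inhibition by K-604 withstands this handling, but dilution might weaken yours.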